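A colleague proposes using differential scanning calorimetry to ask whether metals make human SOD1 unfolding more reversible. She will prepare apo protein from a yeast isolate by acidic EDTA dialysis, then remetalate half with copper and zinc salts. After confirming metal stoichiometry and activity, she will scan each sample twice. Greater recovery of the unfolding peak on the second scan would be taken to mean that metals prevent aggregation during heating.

The plan assumes that the samples differ only in metals, and its quality checks cannot establish that. Remetalated human SOD1 loses most of the free cysteine labeling seen in the yeast isolate. It reportedly can also withstand conditions that aggregate the isolate. Whether the labeling change affects thermal reversibility needs testing here.

The most valuable addition is a sample that has been remetalated and then stripped again. I recommend the following sequence.

First, reserve some yeast isolate and original apo protein. Determine copper and zinc in these and in the remetalated stock.

Second, assay thiols on unheated aliquots. Use 0.5 mg/ml protein and fresh 5 kDa maleimide-PEG at 3 mM, in pH 7 buffer containing 50 mM MOPS, 0.1 M NaCl and 1% SDS. After 3 hours at 37 °C, compare band shifts by SDS-PAGE. Describe a weaker shifted band as lost labeling, since the gel cannot say what chemistry caused it.

Third, scan all three forms and check for aggregates afterward, because a missing second peak does not by itself demonstrate aggregation.

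Fourth, if remetalated protein is unusually resistant, dialyze an unheated portion exhaustively against 0.1 M sodium acetate and 10 mM EDTA at pH 3.8. Verify demetalation and repeat the thiol assay. Exchange it into calorimetry buffer and run it beside the original apo protein, matching concentration, scan rate and final temperature.

If it now aggregates like the apo control, she can attribute the protection to metals. That finding extends beyond the modified protein only if labeling has also recovered. If it still resists while the control aggregates, the preparation has undergone a lasting change. She should then compare apo protein with the yeast isolate and present the result for that isolate's measured metal content.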